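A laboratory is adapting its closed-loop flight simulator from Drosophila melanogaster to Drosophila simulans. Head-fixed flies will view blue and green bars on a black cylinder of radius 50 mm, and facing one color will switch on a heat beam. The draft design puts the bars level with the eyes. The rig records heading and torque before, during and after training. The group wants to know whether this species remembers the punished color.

Memory scores arise when a fly links heat to an image on its retina and keeps avoiding that image after the heat stops. Where the image falls appears to matter, for unknown reasons.

**1. Why could the draft design mislead?**

On black, melanogaster can show almost no memory for bars at or below eye level, despite discriminating them and avoiding heat during training. Its color memory is best near +20°. A zero score in simulans could therefore reflect placement alone.

**2. How should the group choose a layout?**

Begin by raising the centers to +20°. Use four alternating bars, 40° wide, 20° high and centered 90° apart. Height is R × tan(elevation), so the edges sit 8.8 and 28.9 mm above the eye.

Measure and level each head under a scaled eyepiece, holding the clamp as in the rig. Frontal retinal elevation is roughly pattern elevation minus upward head pitch. Tilting the head cannot fully replace raising the bars, because lateral images barely move.

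The starting angle comes from young females of one melanogaster strain in one apparatus and may not transfer. Pilot −20° to +30° in 10° steps with separate flies. Choose by the heat-off index, (safe time − punished time)/total time, compare elevations with a Kruskal-Wallis test, and confirm the choice in fresh flies.

**3. What should they check if memory stays weak?**

Recheck the geometry first. Then Fourier-transform the pretraining heading histogram and calculate 2 × A180/(A120 + A72), where each A is the amplitude at that angular period. Values near one suggest no spontaneous pattern preference, but higher values do not validate the layout.

Finally, low-pass filter training torque at 6 Hz and count spikes more than three standard deviations from zero. Calculate (spike rate in punished quadrants − rate in safe quadrants)/overall rate. In melanogaster on black, this index tends to peak where memory does.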